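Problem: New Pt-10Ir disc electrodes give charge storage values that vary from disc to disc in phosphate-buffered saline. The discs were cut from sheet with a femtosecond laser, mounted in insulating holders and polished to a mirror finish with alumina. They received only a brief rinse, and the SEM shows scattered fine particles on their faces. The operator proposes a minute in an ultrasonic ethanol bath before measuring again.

The mirror finish means that these faces carry no fragile microstructure. Sonication becomes a concern on laser-textured Pt-10Ir, particularly near 10 J/cm², where it can break pieces off the pillars and lower charge storage without obvious damage. Here the laser only cut the outline, and the particles are probably polishing residue.

Go ahead with the bath. Sonicate for one minute in clean ethanol, rinse well with deionized water, and repeat the voltammetry in fresh saline. If particles remain, sonicate again in fresh deionized water.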